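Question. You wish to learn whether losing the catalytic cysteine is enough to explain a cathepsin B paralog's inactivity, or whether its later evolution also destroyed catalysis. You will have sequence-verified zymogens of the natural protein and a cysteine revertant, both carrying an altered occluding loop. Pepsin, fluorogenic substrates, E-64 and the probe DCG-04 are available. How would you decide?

Model answer. An accidental cloning mutation would confuse the result, but sequencing excludes it.

Several available tests require something besides catalysis, namely recognition of a particular ligand. Such tests overlook whatever works without meeting that requirement. Counting a mild vaccine virus by visible cell damage, for instance, gives low totals in cells that become infected but barely change appearance. Here inhibition or labeling is the visible damage, and relying on it could wrongly suggest that evolution had dismantled the rest of the catalytic machinery.

A cysteine revertant can be active while resisting E-64, failing to label and rapidly degrading itself. This is known from a single paralog, and the resistance has no established explanation.

I would therefore process both zymogens identically with immobilized pepsin at pH 4 and room temperature, taking several samples within five minutes. After adding 10 µM pepstatin A and removing the beads, I would immediately measure cleavage of 25 µM Z-Phe-Arg-AMC. Reproducible activity that increases with processing and concentration, and is absent from both a pepsin-only mock and the processed, surviving parent, shows that the cysteine suffices, whatever E-64 does.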